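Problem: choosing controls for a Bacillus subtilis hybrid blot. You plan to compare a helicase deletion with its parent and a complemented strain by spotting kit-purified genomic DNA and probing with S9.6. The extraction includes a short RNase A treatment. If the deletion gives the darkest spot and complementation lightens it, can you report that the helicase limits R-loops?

Possible interference: The antibody also recognizes double-stranded RNA. In E. coli K12 extracted with reduced RNase A, leftover RNA can darken spots, and it does so unequally between strains. That experience does not establish what happens in Bacillus, but it means complementation alone cannot identify the bound material.

Check: Process each strain identically as a mock digest, with RNase H alone, and with RNase H plus RNase III. Confirm that RNase H erases a known hybrid and spares double-stranded RNA. If it also blanks every sample by itself, that control is enough for these strains and this extraction. Further fading with RNase III reveals contaminating RNA, though not its origin.

Action: Unless RNase H clears everything, use this suggested digest on all samples. Put two 300 ng aliquots in RNase III buffer with 2 U of RNase III each, adding 0.8 μg of RNase HI to one. After 3 hours at 37°C, extract with phenol/chloroform, precipitate with ethanol and spot equal amounts on one membrane. Compare strains using only the signal that RNase HI removes.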